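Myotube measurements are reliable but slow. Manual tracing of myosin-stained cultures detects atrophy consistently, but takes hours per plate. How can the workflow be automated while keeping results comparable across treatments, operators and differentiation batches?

I would automate both imaging and segmentation, then validate one locked pipeline against your existing manual tracings. Start with CellProfiler, using the myosin channel to outline myotubes and DAPI to keep objects with at least three nuclei. Measure diameter by skeletonizing the mask and doubling the distance to the edge along that centerline, excluding ends and branch points. Fiji can do this too. If touching myotubes merge, train a Cellpose model on corrected outlines, or try ilastik when uneven staining is the main problem.

Acquire about 9 to 16 fields per well at 10x, using preset positions, autofocus and fixed, unsaturated exposures. Keep seeding density, passage range, differentiation day and staining constant, randomize treatment positions, and avoid the outer wells. Apply illumination correction and the same thresholding rule throughout, so operators have nothing to tune.

Put vehicle and a positive atrophy control on every plate, with at least three wells each. For C2C12, 10 to 100 µM dexamethasone for 24 to 48 hours is common. Use median diameter per well as the main readout, and record myosin area, nuclear count and fusion index to distinguish thinning from cell loss or poor differentiation. Plot results relative to the same plate's vehicle, but analyze unnormalized values with batch as a blocking factor. Run at least three independent differentiations, since those are your replicates.

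For validation, use 30 to 50 manually traced images that played no part in tuning, spanning treatments, operators and batches. Check agreement with a Bland-Altman plot and confirm that both methods give similar percentage atrophy. A small constant offset is tolerable, but error that changes with treatment needs fixing.

Look especially hard at the most atrophied wells, because thin, dim myotubes can drop out of the mask and hide your effect. Save overlays and review a few blinded from every plate. If segmentation remains unreliable, automatic outlines with blinded manual correction will still save time.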